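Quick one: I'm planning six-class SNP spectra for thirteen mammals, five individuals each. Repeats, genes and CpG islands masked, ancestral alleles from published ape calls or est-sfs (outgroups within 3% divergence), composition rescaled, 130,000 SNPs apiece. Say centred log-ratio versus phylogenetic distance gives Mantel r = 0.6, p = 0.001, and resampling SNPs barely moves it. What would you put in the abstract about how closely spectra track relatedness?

If this result proved wrong despite stable resampling, I would look for a bias shared by relatives, because resampling SNPs only measures counting noise, which is already tiny at 130,000 sites.

My first suspect would be ancestral assignment. A reversed call turns C>T into T>C, and relatives sharing outgroups could share those errors. With outgroups within 3%, though, I would roughly expect a percent or so of sites to be reversed, concentrated at the CpGs remaining outside islands. Only the differences in that error between species matter, and they would have to follow the tree and rival the real spectral differences. That could nudge r, but I doubt it could create 0.6. Merging each class with its reverse would be a cheap check.

Next I would wonder about sequencing batches, since related species often come from the same project. To generate this correlation, false calls would need to make up an appreciable share of a class and line up across several clades. With repeats masked and ordinary quality filtering, that seems unlikely, and nothing you describe points to it.

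Finally, I would ask what the number measures. The 78 pairwise distances come from only thirteen species, and deep splits can carry much of the correlation. Mantel permutation respects the shared species when testing for no association, but r is not a heritability. Polymorphism spectra also reflect biased gene conversion, so I would avoid attributing the pattern to mutational machinery. These points limit the interpretation without removing the signal.

I would therefore report it directly: "Across thirteen mammals, six-class SNP spectra showed clear phylogenetic signal, with more closely related species tending to have more similar spectra (Mantel r = 0.6 between centred log-ratio and phylogenetic distances, p = 0.001)." I would call the association moderately strong and describe it as stable to SNP resampling.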